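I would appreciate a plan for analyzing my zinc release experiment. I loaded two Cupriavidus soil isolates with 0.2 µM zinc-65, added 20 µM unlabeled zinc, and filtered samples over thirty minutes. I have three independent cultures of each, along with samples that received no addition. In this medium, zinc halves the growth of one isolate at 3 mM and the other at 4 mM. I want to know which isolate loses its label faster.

You can use the standard decay analysis. A chase becomes suspect when it approaches a strain's half-inhibitory concentration, where accumulating metal can inhibit cells or dilute their internal tracer. Your 20 µM is less than a hundredth of that concentration for either isolate, while still being a hundredfold excess over tracer. Keep the dose and use the data you have.

Subtract filter blanks and normalize the counts to biomass. Fit each culture separately to C(t) = C0 × exp(−kt), and calculate its initial rate as k × C0. Check that the fitted C0 agrees with the measured starting load, because an overestimate inflates the rate.

Compare the isolates by k and by the fraction of label retained at thirty minutes, showing the unchased samples alongside. Treat the independent cultures as your replicates, and give a confidence interval for the difference. Describe the rates as net label loss, since some tracer uptake can continue during the chase. The isolate with the larger k loses its label faster, provided the difference exceeds the uncertainty.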